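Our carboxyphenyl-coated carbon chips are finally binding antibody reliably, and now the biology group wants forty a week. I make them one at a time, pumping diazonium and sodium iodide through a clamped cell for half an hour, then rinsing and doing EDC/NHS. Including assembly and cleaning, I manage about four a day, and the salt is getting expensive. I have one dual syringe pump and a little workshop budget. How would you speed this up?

I would switch to batches of eight to ten in static wells, since flow probably wastes most of your salt. Have the workshop make a clamped PTFE well plate with an O-ring over each chip.

- Mix diazonium and iodide at your current final concentrations immediately before dispensing 50 to 100 µL per well. Leave for 30 minutes, dislodging bubbles and refreshing halfway.
- Rinse and run EDC/NHS in the same plate, adding antibody immediately because the ester hydrolyses. Store any stock chips dry before activation.
- Compare antibody binding and background against three flow-made chips before switching. Standing solution or slower flow may give thinner films as radical-trapping iodine accumulates, but a monolayer can be enough for coupling.

One batch daily meets your target. If binding suffers, build a four-chip flow cell with matched parallel channels and run it twice daily, keeping your current flow per chip at first and testing 15 minutes to save salt.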